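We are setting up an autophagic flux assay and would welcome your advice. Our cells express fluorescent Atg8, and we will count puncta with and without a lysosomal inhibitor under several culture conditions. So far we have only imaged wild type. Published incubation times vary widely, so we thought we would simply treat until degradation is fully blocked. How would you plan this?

By the time the block is complete, side effects may be adding puncta that you would mistake for flux. Pilot several exposures in every condition, using wild type alongside a matched strain that carries your reporter but cannot make autophagosomes. Plot mean counts with inhibitor minus those with vehicle for each. Treat long enough to impair lysosomes and get repeatable wild-type accumulation, but stop before the null's curve leaves zero, accepting incomplete inhibition. Confirm that the null's response is negligible at your chosen time. If no time satisfies both requirements, switch dose or inhibitor.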